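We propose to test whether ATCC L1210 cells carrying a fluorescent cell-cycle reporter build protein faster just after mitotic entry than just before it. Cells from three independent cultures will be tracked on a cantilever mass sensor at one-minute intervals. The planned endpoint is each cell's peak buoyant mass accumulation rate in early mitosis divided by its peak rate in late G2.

Repeat the measurement with swelling blocked, using 10 µM EIPA from 1–4 hours before mitosis through division. Swelling raises this endpoint in ATCC L1210 cells, so a ratio above one cannot be assigned to protein, even though prophase translation is also higher.

In both arms, measure 10-minute O-propargyl-puromycin incorporation in prophase relative to G2, and confirm that EIPA leaves it unchanged. Expect the mass excess to vanish while incorporation stays elevated. Report the excess as EIPA-sensitive mass gain, and make incorporation the separate endpoint that decides the protein question.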